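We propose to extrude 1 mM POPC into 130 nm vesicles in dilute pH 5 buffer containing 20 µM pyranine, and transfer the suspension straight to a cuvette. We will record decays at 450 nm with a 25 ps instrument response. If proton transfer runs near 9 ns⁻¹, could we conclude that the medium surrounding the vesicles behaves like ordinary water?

Reviewers may doubt the time resolution, but 25 ps is adequate for a decay of about 110 ps.

I also considered the lipid surface, since supposedly passive materials can gather solutes through many weak attractions. The growth factor FGF1, for instance, clings to bare streptavidin-agarose and inflates apparent receptor binding. For such contact to matter here, much of the light must come from dye facing abundant lipid. That holds when only trapped pyranine remains, and its rate is then about 5 ns⁻¹, probably owing to membrane interaction.

Your suspension keeps its external dye, however, and the vesicles enclose under 1% of the volume. The signal comes overwhelmingly from the very medium you ask about. Measure as proposed, and read 9 ns⁻¹ as bulk-like transfer outside the vesicles.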